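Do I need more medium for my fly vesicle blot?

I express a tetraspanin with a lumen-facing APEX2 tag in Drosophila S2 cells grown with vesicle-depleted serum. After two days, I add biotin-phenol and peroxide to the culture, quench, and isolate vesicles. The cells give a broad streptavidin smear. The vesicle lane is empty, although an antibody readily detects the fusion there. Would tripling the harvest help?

Change the order first. Vesicles dispersed in medium can escape detectable labelling, probably through dilution, and concentrating them afterwards does not rescue it. Collect untreated medium, clear it, ultrafilter about tenfold and pellet with polymer. Label that intact pellet apart from the cells, using 500 µM biotin-phenol for 30 minutes and then 1 mM H2O2 for one minute. Quench and wash gently before lysing. This advice rests on limited work in human cells, so verify it in S2 vesicles against a pellet given no peroxide.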